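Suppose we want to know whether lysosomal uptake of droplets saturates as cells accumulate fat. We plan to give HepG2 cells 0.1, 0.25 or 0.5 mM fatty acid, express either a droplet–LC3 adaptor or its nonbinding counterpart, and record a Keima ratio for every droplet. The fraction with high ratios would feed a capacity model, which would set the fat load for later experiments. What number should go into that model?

Start with how a positive droplet arises. Of the droplets remaining in cells, a fraction f lies inside lysosomes. Enclosed droplets exceed the cutoff with probability s, and free ones with probability b. The overall positive fraction is therefore

p = fs + (1 − f)b.

Rearranging gives

f = (p − b)/(s − b).

Feeding p straight into the model assumes that s is near one and b near zero.

Is s near one after tethering? My best guess is no, with less acidic lysosomes the likeliest reason. Tethering dims LysoTracker in the lipid-containing lysosomes of HepG2 cells. Were s to fall with load, p could level off while delivery kept rising. Measuring s is thus the central task.

First, image Keima, a neutral lipid stain and tagged LAMP1 in separate channels in live cells, at each load and with each construct.

Second, orient the ratio to rise with acidity and choose a cutoff. The 99th percentile of droplets in neutralized cells is a reasonable candidate.

Third, classify droplets as fully enclosed or free by LAMP1, without requiring an acid-dependent dye. Calculate p, s and b for each condition.

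Fourth, clamp at pH 4.5 and rescore. Enclosed droplets that failed earlier were delivered but missed. Free droplets acidify too, so the clamp establishes only that the reporter responds.

Fifth, if many were missed, try the direct enclosure count first. The formula is a second option, which needs accurate enclosure calls and magnifies errors as s approaches b.

Finally, f omits whatever has left, and tethering drives triglyceride out of these cells by lysosomal exocytosis. After 12 hours of loading, switch to serum-free medium for 6 hours and measure triglyceride in cells and medium.

Fit the model to p only if nearly all enclosed droplets pass in every condition and export is negligible. Otherwise, judge saturation from the estimated lysosomal fraction and export together.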